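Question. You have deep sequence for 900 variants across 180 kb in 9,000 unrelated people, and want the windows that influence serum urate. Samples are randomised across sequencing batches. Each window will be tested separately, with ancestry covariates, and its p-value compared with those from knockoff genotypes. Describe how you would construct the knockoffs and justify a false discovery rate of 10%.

Model answer. Batch artefacts are the familiar worry, but randomisation keeps batch from systematically tracking urate. More important is that correlated units are tested one at a time against artificial copies. A unit with no effect inherits association from its neighbours, and a copy that understates those relationships inherits less. Since victories by copies supply the error count, that count comes out low.

Here, null windows linked to a urate variant would beat their knockoffs too often, and the list would look cleaner than it is. This probably explains why the obvious generator, a hidden Markov model, can exceed the target with marginal p-values, even at 50 states and for both common and rare variants.

I would choose sequential regression knockoffs, which hold the target on the limited simulation evidence available. After clustering tightly linked variants, regress each dosage in turn on correlated neighbours outside its cluster and their existing knockoffs. Add permuted residuals to the fitted values, generate five sets jointly, and score real and knockoff windows identically.

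The justification must cover generator and score as a pair. Run the entire pipeline on hundreds of traits simulated from these genotypes with realistic causal effects. Claim 10% only if the share of selected windows lacking a causal variant averages no higher, with empty selections scored as zero.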